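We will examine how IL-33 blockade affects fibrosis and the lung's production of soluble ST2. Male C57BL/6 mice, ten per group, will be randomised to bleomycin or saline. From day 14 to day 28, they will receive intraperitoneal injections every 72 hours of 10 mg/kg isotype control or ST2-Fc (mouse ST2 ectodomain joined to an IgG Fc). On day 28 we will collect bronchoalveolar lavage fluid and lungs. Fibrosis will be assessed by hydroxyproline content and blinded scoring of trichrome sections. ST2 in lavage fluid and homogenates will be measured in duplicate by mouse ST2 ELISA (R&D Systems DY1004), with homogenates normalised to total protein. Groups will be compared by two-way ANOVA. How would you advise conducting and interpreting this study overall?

Following the injected protein beyond its job of trapping IL-33, I notice that it contains the very ectodomain the ELISA detects. Antibodies against soluble mouse ST2 should recognise both. Would enough reach the samples to matter? Each dose is about 250 µg, and an Fc fusion given every three days should persist in plasma at roughly micrograms per millilitre. Endogenous lung and lavage ST2 is more likely in the picogram to nanogram range. Even 0.1% carryover could rival it, and bleomycin increases vascular leak, potentially creating a convincing but false treatment-by-injury interaction. Perfusion and protein normalisation won't remove drug already in the tissue.

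I also wonder whether the Fc portion could alter inflammation. A matched isotype should largely control for that, and the fusion adds negligible hydroxyproline, so I see no comparable threat to the fibrosis measurements.

I would run the fibrosis comparison as planned, using hydroxyproline per lung and the ANOVA interaction to assess late IL-33 blockade. However, I expect ST2 readings in treated mice to be high and dominated by drug, so they cannot show lung production. I would reserve tissue for quantitative PCR specific to the soluble Il1rl1 transcript. For endogenous protein, I would separate it from the larger fusion by immunoblot, or use Fc depletion validated with spiked samples. The unmodified ELISA remains useful for comparing bleomycin with saline in isotype-treated mice, remembering that homogenates also contain membrane ST2.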